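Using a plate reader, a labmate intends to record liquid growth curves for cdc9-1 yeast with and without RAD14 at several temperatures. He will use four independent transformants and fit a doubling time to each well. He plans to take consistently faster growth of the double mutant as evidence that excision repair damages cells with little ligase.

Optical density cannot show whether the cells are still short of ligase. This double mutant retains the enzyme at restrictive temperature, and independent strains can share that trait, so four matching curves could all mislead.

He should rederive the doubles from fresh tetrads, score them, and blot those same isolates. Wild type, cdc9-1 and the doubles go from mid-log at 25°C to three hours at 35°C, and separately to the rescuing temperature, with a loading control on the blot. He should also run cdc9-1 rad2Δ, whose known lack of rescue argues against his interpretation.

Why does the ligase persist? One possibility is that the unstable cdc9-1 genome picks up a suppressor that stabilizes the enzyme. Another is that deleting RAD14 itself raises ligase levels. Neither is proven, and a blot cannot choose between them. Add-back, backcrossing and sequencing the allele are the first things to try. Rescue that survives add-back and segregates away from the deletion suggests a suppressor, while rescue that follows the deletion and vanishes on add-back implicates the deletion.

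The immediate decision is the same either way. If ligase is retained, he should report that and withhold the pathway claim.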